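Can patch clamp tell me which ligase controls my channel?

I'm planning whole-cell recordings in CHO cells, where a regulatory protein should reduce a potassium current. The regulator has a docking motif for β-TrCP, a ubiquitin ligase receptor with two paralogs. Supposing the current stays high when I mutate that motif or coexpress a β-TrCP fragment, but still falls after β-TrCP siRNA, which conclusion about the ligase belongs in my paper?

Write "requires an intact motif", and test the endogenous ligase further before saying more. Your mutant and fragment disable the same interaction site, while continued activity after siRNA can't exclude a requirement.

The precedent is HIV-1 Vpu acting against tetherin. That activity withstands siRNA in 293T cells, but removing both β-TrCP genes from 293FT cells reduces it to around the motif mutant's level. Results depend on the lab, and your regulator may behave differently. If it behaves alike, trusting siRNA would make you dismiss a ligase it needs.

Check by silencing both paralogs together and measuring the protein left. Record current density with wild-type regulator, mutant and empty vector, dividing by the empty-vector mean within each treatment. If wild type now matches the mutant, confirm with siRNA-resistant receptor.

Otherwise, the first thing to try is a double knockout, with and without receptor added back, using the same three constructs. A lasting wild-type advantage supports a ligase-independent job for the motif. Name the ligase as necessary if that advantage vanishes and add-back recovers it.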